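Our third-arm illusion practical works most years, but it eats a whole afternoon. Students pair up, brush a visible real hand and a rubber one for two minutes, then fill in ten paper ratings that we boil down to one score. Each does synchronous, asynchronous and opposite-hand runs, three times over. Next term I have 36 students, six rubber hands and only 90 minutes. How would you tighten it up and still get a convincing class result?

I'd drop the repeats, run each condition once and put the ratings on a phone form. With 36 students, a typical synchronous versus asynchronous difference should show clearly without them.

Make six groups of six, rotating through participant, brusher and timekeeper. Give each group member a different one of the six condition orders.

- Spend 10 minutes on briefing and brushing practice, keeping the prediction to yourself.
- Allow 55 minutes for testing, or nine per student. Each run takes 90 seconds of brushing, 30 for ratings and 30 to move the hand and reset.
- Use 15 minutes for results, leaving 10 spare.

Cut the ratings to four: owning the rubber hand, having two right hands, feeling touch on both, and one control statement. Average the first three in a spreadsheet prepared beforehand, plot each student's scores as joined points, and run a paired Wilcoxon on synchronous versus asynchronous. For the opposite-hand comparison, test the rubber-hand ownership rating alone and plot touch separately. Touch on both hands can stay high with a wrong-sided hand even as ownership falls, so averaging them can hide the drop.

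Sloppy brushing is your main risk, so give brushers a one-per-second beat through earphones, with strictly alternating strokes for asynchronous runs. Tape the hand positions and drape the forearms before class.

If time slips or you're short of left rubber hands, drop the opposite-hand run, since timing usually gives the clearer contrast.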